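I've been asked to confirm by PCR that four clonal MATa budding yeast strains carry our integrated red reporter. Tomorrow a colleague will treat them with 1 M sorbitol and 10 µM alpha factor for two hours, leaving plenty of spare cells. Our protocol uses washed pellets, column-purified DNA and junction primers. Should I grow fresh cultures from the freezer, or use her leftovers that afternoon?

Carry-over into the PCR needn't worry me, since washing and purification remove the medium.

These cells will have had a punishing combination, though, and treatment damage misleads whenever a readout relies on working cells. For unknown reasons, about a third die in this mixture, against about 6% with 0.75 M KCl replacing sorbitol. Dead cells can look red, so scoring the reporter by fluorescence would call for KCl and a viability check.

But I'm asking whether a piece of DNA is present. Living and dead members of a clone have the same insert, and the survivors alone will provide ample template. Death can't change my answer. I'll take the leftovers, which saves days and tests the actual cultures used. I'll pellet, wash, purify and run the usual junction PCR, with no change of osmolyte or viability stain.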